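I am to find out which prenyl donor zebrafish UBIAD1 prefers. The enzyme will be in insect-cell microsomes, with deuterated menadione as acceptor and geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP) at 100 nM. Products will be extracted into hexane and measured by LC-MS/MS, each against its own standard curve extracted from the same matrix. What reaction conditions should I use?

Unequal recovery of short and long products is the obvious objection, but the extracted standard curves take care of it.

I am less comfortable about ranking several substrates under conditions that I would naturally borrow from the enzyme's relatives. Identical conditions look fair. But if an additive speeds one reaction and slows another, whoever chooses its concentration has partly chosen the winner.

The additive I would borrow is millimolar magnesium, since UbiA-family enzymes generally need it. With human UBIAD1 in microsomes, it raises product formation from GPP and FPP up to 30 mM, while MK-4 formation from GGPP is greatest without any supplement and falls as more goes in. If the fish enzyme does likewise, a magnesium-rich buffer would flatter the short donors, and I might announce a species difference that came out of a bottle.

That is only a suspicion. The mechanism is unknown, and laboratories get differing results even with the human protein, so I need to test this preparation directly.

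I'll begin in 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, and recheck the pH optimum over about 7 to 9. Then each donor gets its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂. If the reversal carries over, the GGPP curve should fall while the others climb. I'll compare the donors both in one shared buffer and at their individual optima, stating the magnesium concentration beside each ranking.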